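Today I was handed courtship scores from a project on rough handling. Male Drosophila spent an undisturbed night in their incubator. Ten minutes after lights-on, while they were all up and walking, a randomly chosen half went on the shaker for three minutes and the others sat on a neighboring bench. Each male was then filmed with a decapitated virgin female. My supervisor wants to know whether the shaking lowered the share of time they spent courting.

Do I need to untangle sleep from mechanical stress here? That problem arises when shaking runs for many hours during which flies would have slept. The result then depends on the length and timing of the window, and blaming lost sleep requires another group that gets equal shaking in a shorter window with the same ending.

These males had their whole night, and the three minutes fell when they were already awake. There is no meaningful sleep loss to separate out. The physical disturbance is the very treatment we care about, and the bench group is the right comparison.

I will therefore do the ordinary analysis. For each male, I will divide time courting by time observed, plot the two groups, and compare them with a Mann-Whitney test, since these fractions are often skewed. I will report the size of the difference with a confidence interval. If the shaken males score lower, I can describe that as an immediate effect of brief shaking.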